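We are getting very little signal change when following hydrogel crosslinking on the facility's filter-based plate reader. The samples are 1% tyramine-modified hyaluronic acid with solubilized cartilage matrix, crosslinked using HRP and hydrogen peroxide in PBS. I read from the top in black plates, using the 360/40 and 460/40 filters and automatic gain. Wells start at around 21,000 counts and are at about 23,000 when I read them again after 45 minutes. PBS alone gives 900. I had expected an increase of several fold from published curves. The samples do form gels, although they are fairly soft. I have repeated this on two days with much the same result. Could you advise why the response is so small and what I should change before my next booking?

The likeliest cause is the filters. Crosslinked tyramine is excited near 315 nm and emits near 415 nm, whereas your set passes 340 to 380 nm and 440 to 480 nm. You are catching only the edge of the product's signal, while efficiently detecting the natural fluorescence of cartilage matrix, which probably explains much of the starting 21,000 counts. Ask the facility for excitation around 310 to 320 nm and emission around 405 to 420 nm, or use a monochromator reader.

That background may not be constant either. At your wavelengths, matrix fluorescence can fall for the first ten minutes or so with HRP and peroxide, cancelling part of a real rise. Two readings cannot show whether yours does this.

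Automatic gain could also be flattening the change. If your two reads are separate runs, the instrument may rescale each to its brightest well. Check the gain values in your saved files, then use a fixed gain that puts a fully cured gel at about 70% of full scale.

You may also be missing the reaction, because tyramine-modified hyaluronic acid can gel within seconds to a few minutes. Take the baseline before adding peroxide, then read every 20 to 30 seconds. If it is over before you can start, reduce the HRP about fivefold.

For the next booking, prepare triplicates of polymer alone, matrix alone and the full mixture, each with HRP, and each with and without peroxide. Read them with both filter sets if possible. A large peroxide-dependent increase only at the shorter wavelengths confirms the filter problem. If polymer alone responds well but the mixture does not, the matrix is masking the signal or interfering with the reaction, so check the pH and try less matrix. Compare increases over the matching no-peroxide wells, since matrix background will shrink the fold change even with ideal filters. Those wells miss any peroxide-driven loss, however, so if matrix alone dips, measure its rise from the minimum and report the drop separately. That drop is only a rough guide to what is lost in the mixture.

Soft gels are unsurprising at 1%, so I would leave the formulation for now. If polymer alone stays dim with the right settings, try fresh peroxide at 0.25, 0.5, 1 and 2 mM. Should suitable optics be unavailable, a rheometer time sweep will follow gelation well.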